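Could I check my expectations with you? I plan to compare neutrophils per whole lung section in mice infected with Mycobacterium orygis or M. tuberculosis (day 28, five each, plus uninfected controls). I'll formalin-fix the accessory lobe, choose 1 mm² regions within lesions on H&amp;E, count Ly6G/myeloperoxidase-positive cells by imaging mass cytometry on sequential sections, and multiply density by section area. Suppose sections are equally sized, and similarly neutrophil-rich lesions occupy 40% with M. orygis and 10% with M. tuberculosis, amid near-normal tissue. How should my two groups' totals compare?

Think about where a neutrophil finds itself on day 28. It has left the blood, followed chemokines into a lesion and stayed there, while few of its fellows linger in near-normal alveoli. Formalin then fixes it in place. It may already be dying and shedding myeloperoxidase, which blurs cell counts, but that should affect similar lesions about equally and is unlikely to hide a severalfold difference.

What matters much more is its chance of being counted. Inside a lesion it can enter one of your regions, whereas the sparsely populated tissue outside is never sampled. Your density therefore describes lesions, and multiplying by section area treats the entire section as lesion. That error does not cancel, because the groups differ precisely in how much lesion they have.

Suppose, for illustration, that lesions hold 1,000 neutrophils per mm² and sections measure 20 mm². You would calculate 20,000 for both groups. The lesions actually contain 8,000 with M. orygis and 2,000 with M. tuberculosis, so you would overestimate by about 2.5-fold and tenfold, respectively.

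As planned, your totals will come out about equal, although M. orygis sections truly hold up to four times as many neutrophils (roughly threefold if surrounding tissue has 5% of the lesional density). Measure lesional and non-lesional areas on the whole H&E section, image regions in both, and add each density multiplied by its own area. Alternatively, count neutrophils across an entire immunostained section, which also treats your lesion-free uninfected controls on the same basis.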